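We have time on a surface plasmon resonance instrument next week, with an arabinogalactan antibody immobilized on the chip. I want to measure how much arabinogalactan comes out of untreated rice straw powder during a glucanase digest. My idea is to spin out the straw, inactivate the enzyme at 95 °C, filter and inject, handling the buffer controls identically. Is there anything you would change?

I would drop the heating. Soluble arabinogalactan from raw straw can lose much of its antibody signal when heated, probably by precipitating with attached protein. Removing the straw first is unlikely to protect it, and your filter would catch the precipitate in samples and controls alike, hiding the loss. Chill the digests, clarify them at 4 °C, and snap-freeze single-use portions until injection. The size of the effect in rice is uncertain, so inject heated and unheated no-enzyme controls, and reinstate heat only if their responses agree within replicate error.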